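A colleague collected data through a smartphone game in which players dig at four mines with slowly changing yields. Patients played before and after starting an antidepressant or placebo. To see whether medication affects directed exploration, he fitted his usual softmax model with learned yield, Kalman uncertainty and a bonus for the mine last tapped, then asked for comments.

Replace the last-tap bonus with ρH, a weighted trace of all past taps, and let medication shift both ρ and the update rate α. Zero H each session, then update every mine by H ← H + α(tapped − H), where tapped is 1 or 0. Otherwise, returns to recently used mines register as uncertainty avoidance, and a drug that reduces them can hide declining exploration. Keep the shifts on exploration and inverse temperature. Also cross-validate a bonus counting distinct mines tried since each was last tapped, which may fit at least as well as Kalman uncertainty.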